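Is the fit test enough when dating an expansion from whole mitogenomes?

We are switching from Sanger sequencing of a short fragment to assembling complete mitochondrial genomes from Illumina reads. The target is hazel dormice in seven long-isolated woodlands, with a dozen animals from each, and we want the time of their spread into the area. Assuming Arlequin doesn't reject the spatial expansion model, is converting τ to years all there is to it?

You still need to look at the curves, because longer sequences don't change the model's limit of one nonzero peak. At one mitochondrial locus in strongly structured grey mouse lemurs, distributions with two such peaks pass the test with only one reproduced. τ follows each site's dominant peak, and dates disagree severalfold. Its reach to dormouse mitogenomes isn't established, so inspect yours.

Put observed and expected mismatch distributions on one graph for each polymorphic woodland, and repeat with everything pooled. If the fits cover all recurring peaks, convert τ as usual.

If the pooled fit passes over a nonzero peak also seen within woodlands, report the two peaks and state which each τ represents, without averaging. Hold off interpreting them until you have simulated successive expansions using your peak times and compared the output by eye. Similar curves tell you only that two expansions could be responsible.

Then date the observed peaks separately and provisionally, as position × generation time/(2μL). Use your aligned length for L and plausible whole-mitogenome rates per nucleotide per generation for μ, and quote the ranges across rates and woodlands.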